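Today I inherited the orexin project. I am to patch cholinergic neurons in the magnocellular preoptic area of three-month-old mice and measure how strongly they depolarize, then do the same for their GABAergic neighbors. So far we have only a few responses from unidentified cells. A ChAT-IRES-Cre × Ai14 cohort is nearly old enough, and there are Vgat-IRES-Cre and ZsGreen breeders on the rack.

The obvious move is to use the ChAT cohort and breed a matching Vgat cross. I am comfortable with the first half. In the basal forebrain, almost every cell labeled by a ChAT cross is normally cholinergic, so adult virus would be no cleaner. Not every lab gets that outcome, so I will first stain for ChAT and calculate the fraction of red cells in my nucleus that are positive. I want 95% or better, just as I would with virus. I will also reject any mouse with clearly stray labeling.

The second half could mislead me. ZsGreen never switches off once Cre has acted, and with the Vgat driver it can appear in most cholinergic neurons. I might then credit their orexin responses to GABAergic cells.

I will book surgery for eight-week-old Vgat-IRES-Cre mice, put about 30 nl of AAV10-hSyn-DIO-mCherry into one side, and slice at twelve weeks. Sparse coverage will do. Before recording, I need Vgat in situ confirmation and essentially blank sections from injected Cre-negative littermates.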